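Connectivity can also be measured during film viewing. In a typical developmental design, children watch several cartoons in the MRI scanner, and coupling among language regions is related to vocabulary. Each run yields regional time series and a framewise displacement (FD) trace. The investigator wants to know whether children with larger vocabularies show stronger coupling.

Adjust for how children move as well as how much. Sudden starts and continuous wriggling can yield equal mean FD yet relate differently to coupling. Measure each trace's size, skewness, spectral balance and Hurst index, average over runs, standardize, and derive principal components. Test these against vocabulary and include roughly five as covariates. That number is provisional, so regress them from connectivity and use permutation-tested partial least squares to see whether the motion features predict the remainder. Add components until no detectable association is left.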